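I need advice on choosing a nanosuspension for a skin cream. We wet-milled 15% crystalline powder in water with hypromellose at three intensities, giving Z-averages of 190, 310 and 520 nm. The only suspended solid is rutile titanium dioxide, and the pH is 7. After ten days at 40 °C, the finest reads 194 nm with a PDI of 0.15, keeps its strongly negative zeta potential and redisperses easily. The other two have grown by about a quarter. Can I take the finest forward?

Yes, that is the sensible choice. Steady light-scattering results can mislead when a crystalline solid is appreciably soluble in its vehicle. Fine particles then dissolve and supply occasional large needles that the instrument misses, so microscopy has to precede any ranking. Your solid is rutile, which is effectively insoluble in neutral water, even at 40 °C. There is no meaningful pool of dissolved material to feed such crystals, and finer milling does not create that risk here.

Your practical concerns are aggregation and caking, which your measurements address. Proceed in the usual way.

1. Check that the size differences exceed the scatter between replicate aliquots, using the same mixing and dilution each time.
2. Select the 190 nm batch for its steady diameter, narrow distribution and easy redispersion.
3. Mill an independent batch to confirm that the result repeats.
4. Test it in the actual cream, since salts and emulsifiers can change how particles stick together.

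Report good colloidal stability over the ten days tested, and establish shelf life with longer storage.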